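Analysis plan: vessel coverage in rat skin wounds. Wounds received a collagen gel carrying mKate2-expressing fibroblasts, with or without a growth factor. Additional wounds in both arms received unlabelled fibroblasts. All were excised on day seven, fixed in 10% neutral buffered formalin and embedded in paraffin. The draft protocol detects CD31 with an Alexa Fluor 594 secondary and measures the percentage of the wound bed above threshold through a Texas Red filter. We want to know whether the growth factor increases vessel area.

The native fluorescence of mKate2 can survive formalin, paraffin embedding and dewaxing, with no antibody or antigen retrieval needed to reveal it. Its excitation and emission peaks, near 588 and 633 nm, lie close to those of Alexa Fluor 594 at 590 and 617 nm. The draft protocol should therefore be expected to count grafted fibroblasts as vessels. Ignoring autofluorescence:

Measured area = CD31 area + reporter area above threshold − their overlap.

A dense graft could inflate the result severalfold, and better fibroblast survival could pass for vessel growth. We will proceed as follows.

1. Before ordering the secondary, dewax and rehydrate a labelled wound section, mount it with DAPI alone, and image every candidate channel.
2. Image identically processed wounds with unlabelled fibroblasts at the same exposure and display settings. Match the treatment arm and day, because injury changes autofluorescence. Additional filled cell bodies in the labelled graft indicate surviving reporter.
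3. Move CD31 to Alexa Fluor 647, excited near 640 nm, and inspect the reporter-only section for bleed-through. This change matters most. Alexa Fluor 488 is an alternative if green background is manageable.
4. Set the threshold from these controls, requiring almost no positive area in the measurement channel of the reporter-only section. Verify CD31 specificity in wounds with unlabelled cells, then apply that threshold to both arms.
5. Replace any slides already stained with Alexa Fluor 594 with fresh sections. A higher threshold cannot separate equally bright signals, and masking fibroblasts could erase neighbouring capillaries.

Evidence for survival is qualitative and comes from mouse airway, while dye interference is inferred from spectra. Weak expression, long fixation or heat retrieval could reduce the signal in our material. We will treat the Texas Red channel as occupied unless our controls show otherwise.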